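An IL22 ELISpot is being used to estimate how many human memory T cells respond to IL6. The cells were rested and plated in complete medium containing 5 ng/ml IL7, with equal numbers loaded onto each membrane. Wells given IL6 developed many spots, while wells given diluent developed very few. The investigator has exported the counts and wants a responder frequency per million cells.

A spot records that a cell secreted enough IL22 to be detected, without recording which signals it needed. Here every cell received IL7, which can cooperate with IL6 while provoking little IL22 alone.

For a simple model, imagine four groups. A fraction p secretes spontaneously, q needs only IL6, r needs only IL7, and w needs both. With N live cells, the existing control yields N(p + r) spots and the treated well yields N(p + q + r + w). Subtracting and dividing by N leaves q + w. Cells needing both signals are silent in the control, so they are all credited to IL6.

To isolate q, proceed as follows.

1. Wash away the resting medium and make all dilutions without IL7.
2. Divide the suspension, restoring 5 ng/ml IL7 to one half.
3. Give replicate wells from each half 0, 1, 10 or 50 ng/ml IL6, or a known IL22 inducer. Retain the weak doses, since a strong one may trigger cells that would otherwise need help.
4. Incubate for 24 hours beside a matching culture plate for viable counts, because developing the membrane discards the cells.
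5. Subtract the diluent frequency within each half. The IL7-free difference estimates q, and the supplemented difference estimates q + w. The second minus the first estimates w.
6. Recalculate using the viable counts, and repeat with other donors. If withdrawal reduces N, fewer spots could falsely suggest a need for both signals.

Should deprived cells die or lose their positive-control response, shorten the incubation or retain the minimum protective IL7, and label the frequency as conditional on it. Cooperation may take 48 hours to appear, and washed cells may remain primed.

Support for the synergy comes from just one mouse cell line, so w may prove negligible here. Until it is measured, the original counts describe responders to IL6 in the presence of IL7.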